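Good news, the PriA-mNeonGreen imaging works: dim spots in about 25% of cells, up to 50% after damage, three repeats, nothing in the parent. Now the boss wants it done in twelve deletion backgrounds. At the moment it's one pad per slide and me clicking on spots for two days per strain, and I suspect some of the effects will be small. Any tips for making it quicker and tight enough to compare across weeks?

First, check that the 25% is really PriA. Weakly expressed free fluorophore can give dim, apparently fixed spots in a similar share of cells, which the parent can't reveal. This isn't seen on every setup, so image mNeonGreen alone from the priA promoter and ribosome binding site (keeping priA intact), with and without damage. Only the excess over that suggests binding.

Then I'd put several strains on each slide and automate the counting, with wild type and that control on every slide so that each mutant has a same-day comparison.

- Cut six to eight separate small pads from one slab of 1.5% agarose in minimal medium, and spot 0.5 to 1 µl on each. Shuffle positions between repeats.
- Fix the medium, harvest OD, temperature and illumination. Stagger damage treatments so that each sample is imaged at the same delay.
- Use saved stage positions and focus in phase contrast, because dim spots bleach quickly.
- Segment with Omnipose and detect with ThunderSTORM, or do both in MicrobeJ. Tune on your hand-scored images, the untagged parent and the mNeonGreen control, then freeze the settings and check a few blinded overlays per run.
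- Aim for 500 to 1,000 cells per condition on three separate days. At 25% positive, 1,000 cells gives a standard error of about 1.4 percentage points, so further days usually help more than further cells.
- Analyse mutant minus wild type differences with day as the replicate, and confirm small hits with fresh cultures, ideally from independent clones.

Record cell length and total fluorescence too, since deletions that cause filamentation or alter PriA levels can change counts without changing recruitment. Before launching all twelve, run wild type on every pad of one slide to see your noise floor.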